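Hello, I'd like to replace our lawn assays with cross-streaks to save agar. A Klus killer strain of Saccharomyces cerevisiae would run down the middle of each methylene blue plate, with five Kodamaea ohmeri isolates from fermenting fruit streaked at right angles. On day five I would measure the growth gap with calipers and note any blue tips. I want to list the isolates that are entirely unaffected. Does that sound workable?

A gap of zero could put a responding isolate on your unaffected list. On lawns, K. ohmeri LESF 1474 meets the Klus producer DSM-70459 with a late white halo rich in elongated cells, without clearing, staining or detectable death. Your isolates and streaks might or might not do likewise.

Keep the plates beyond day five, using that pair on a lawn to set the endpoint, and score white zones separately. If any appear, compare cell shape and survival with distant growth, and test a producer cured of the Klus-encoding satellite RNA, which the known halo requires. Label the rest "no killing or halo by day N; cell shape not assessed."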